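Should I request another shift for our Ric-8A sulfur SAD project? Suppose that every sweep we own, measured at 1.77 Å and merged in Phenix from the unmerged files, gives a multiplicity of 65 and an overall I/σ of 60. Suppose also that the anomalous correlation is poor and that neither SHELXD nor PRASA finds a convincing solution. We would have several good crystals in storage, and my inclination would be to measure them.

Yes, request the shift. The reason to delay collection would be a signal-free merge from largely default AIMLESS, which can hide Ric-8A anomalous differences that phenix.scale_and_merge recovers. Your figures would already come from Phenix with every sweep included, and it does not rescue Ric-8A data this weak.

Spend the time on long, low-dose helical sweeps from the best stored crystals, favouring those with closely matching cells. Aim for several full turns on each, in the range of 4–16 as the dose permits.

Ric-8A merges solve at a multiplicity of around 250 or more and an I/σ above about 125, as Phenix reports them with Friedel mates counted separately. That would be roughly four times your multiplicity. Use those values for planning and not as pass marks, because such merges also contain long sweeps from highly isomorphous crystals, and quality may count as much as quantity.

After the visit, merge old and new sweeps together in Phenix and repeat SHELXC/D with up to 10,000 trials.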